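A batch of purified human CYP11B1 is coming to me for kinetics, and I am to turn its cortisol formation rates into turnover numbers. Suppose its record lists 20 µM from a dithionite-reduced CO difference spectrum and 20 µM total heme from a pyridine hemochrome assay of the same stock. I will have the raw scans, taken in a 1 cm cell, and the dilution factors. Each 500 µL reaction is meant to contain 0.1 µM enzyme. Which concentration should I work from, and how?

Any error in enzyme concentration passes straight into turnover, so it deserves a moment's thought. CYP11B1 saturated with 11-deoxycorticosterone is only partly reduced by dithionite, and its CO assay can fall below the true concentration. Enzyme stranded in the ferric state is the leading explanation, with decay of the complex a possible contributor. Where that threatens, I would form the complex in 5 mM Cymal-5 without substrate and compare it with a ferric estimate at 393 nm.

But this batch has the same concentration by CO difference and by total heme. The hemochrome assay measures heme released from the protein, regardless of how readily the intact enzyme reduces or binds CO. Each P450 carries one heme, so total heme sets a ceiling on the amount of P450. If an appreciable fraction had stayed ferric or decayed before the scan, the CO number would sit below that ceiling. With both at 20 µM, there is no room for a hidden fraction, and another assay in detergent wouldn't change my answer.

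That leaves the ordinary work.

First, I'll check the arithmetic from the scans. I subtract the reduced spectrum from the CO spectrum, divide (ΔA450 − ΔA490) by 0.091 to get µM, and multiply by the dilution factor.

Second, I'll set the dose. A 500 µL reaction at 0.1 µM contains 50 pmol of enzyme. The stock holds 20 pmol per µL, so each reaction takes 2.5 µL.

Third, I'll take each rate from the early, linear part of cortisol formation, subtract the blank, and express it in pmol per minute.

Finally, I'll divide that rate by 50 pmol to obtain turnover per minute, and mention the agreement with total heme when I write up the methods.

I'm going ahead with the CO-based concentration of 20 µM as it stands.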